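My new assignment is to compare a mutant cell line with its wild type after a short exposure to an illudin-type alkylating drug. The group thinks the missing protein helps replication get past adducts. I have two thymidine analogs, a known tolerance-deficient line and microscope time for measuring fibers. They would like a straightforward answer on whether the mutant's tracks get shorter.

A quick answer could be "no defect" simply because I looked too soon. Cells have to activate this kind of compound, and washing the dish does not stop its effect from building over the following hours. My instinct is to keep the labels close together, but that would put the measurement where the lines differ least.

I should therefore record the baseline with 30 minutes of CldU before any drug, wash, treat for an hour and wash again. Then comes the essential part, roughly three hours in medium with no additions, followed by 30 minutes of IdU.

That costs me the pairing of tracks, which I can live with. I can compare the two length distributions and summarize them as the ratio of medians, IdU over CldU. Vehicle samples of every genotype must sit through the same wait and should come out near one.

Can I trust three hours? The evidence is narrow, slow adduct formation is an inference, and activation varies among cells. I will test waits of zero, one and three hours and settle on the first that clearly sets my known deficient line apart from wild type. Going much later could bring in fork collapse.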